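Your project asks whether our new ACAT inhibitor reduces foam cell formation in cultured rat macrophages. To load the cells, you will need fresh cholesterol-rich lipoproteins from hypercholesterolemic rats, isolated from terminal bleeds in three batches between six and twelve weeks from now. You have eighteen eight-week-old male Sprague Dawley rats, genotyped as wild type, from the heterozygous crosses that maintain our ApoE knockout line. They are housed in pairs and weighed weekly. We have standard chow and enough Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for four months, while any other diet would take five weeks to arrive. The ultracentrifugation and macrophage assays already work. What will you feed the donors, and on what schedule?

The rats only have to supply lipoproteins, so what matters is getting enough cholesterol-rich material that behaves similarly across three batches. These animals are wild type, whatever their parentage, and on chow they will carry little cholesterol, mostly in HDL. Rats resist cholesterol feeding alone, but adding cholic acid promotes absorption and suppresses conversion to bile acids. The Paigen diet should therefore produce the remnant particles, including beta-VLDL, that macrophages take up readily.

A foam cell stain responds to neutral lipid, so triglyceride from a fatty diet could keep droplets visible even when ACAT is blocked. However, these remnants should be rich in cholesteryl ester, and inhibitor and vehicle wells will receive the same preparation. That justifies knowing each batch's composition, but it does not justify another diet.

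Cholate also inflames the liver, which would matter if I were studying disease in the donors. Here it would have to reach the cultures, and most circulating bile acids and cytokines should stay with the dense plasma proteins during flotation. Any residue would be shared by treated and control cells. Waiting five weeks for a cholate-free diet would probably just cost me yield.

Time on the diet matters more. If everyone starts today, the first donors get six weeks and the last get twelve, with more liver injury and possibly more abnormal cholestatic particles. About four weeks should raise cholesterol adequately, and staggering the starts equalises exposure. The remaining age difference, fourteen to twenty weeks at bleeding, should matter little.

I will feed the Paigen diet to three cohorts of six, keeping cage pairs together and switching them from chow at weeks two, five and eight for bleeds at weeks six, nine and twelve. I will use the weekly weighings to catch poor tolerance, and measure cholesterol and triglyceride in each preparation so that I can load cells at equal cholesterol with a known triglyceride background. I am fairly confident this will supply suitable material, although the exact yield remains uncertain.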